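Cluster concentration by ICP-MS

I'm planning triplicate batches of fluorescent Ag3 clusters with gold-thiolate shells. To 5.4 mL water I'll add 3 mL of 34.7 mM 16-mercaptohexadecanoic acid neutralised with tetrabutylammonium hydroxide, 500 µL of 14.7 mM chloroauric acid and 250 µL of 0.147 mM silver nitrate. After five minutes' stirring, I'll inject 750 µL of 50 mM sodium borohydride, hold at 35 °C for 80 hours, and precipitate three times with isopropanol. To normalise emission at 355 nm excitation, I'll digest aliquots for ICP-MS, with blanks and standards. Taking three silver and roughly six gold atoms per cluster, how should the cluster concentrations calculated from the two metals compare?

The obvious expectation is that silver divided by three and gold divided by six will give the same cluster concentration. That requires the recovered material to contain about two gold atoms per silver atom, with essentially all of both metals in the intended clusters.

Gold in other forms would undo this, so it is worth checking how much is left over. A feed ratio of two to one would leave little, but your amounts are very different. The gold is 0.500 mL × 14.7 mM, or 7.35 µmol. The silver is 0.250 mL × 0.147 mM, or 0.0368 µmol. That is 200 gold atoms per silver atom.

The silver can make at most about 12 nmol of clusters, which would use about 74 nmol of gold, just 1% of what you add. The other 99% must end up elsewhere, most likely as gold(I) thiolates and gold-only clusters. These carry the same carboxylate ligand as your product, so isopropanol is likely to precipitate much of them alongside it. ICP-MS then counts all the gold, whatever its original form.

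With equal recovery of both metals, and referred to the 9.9 mL reaction volume, silver would give about 1.2 µM clusters and gold about 124 µM. Selective losses could change that ratio, but agreement would require removing nearly all the surplus gold. Blanks and standards cannot correct for it.

Check first whether the silver stock really is meant to be 0.147 mM, since 14.7 mM would give exactly two to one. If it is, use silver divided by three as an upper limit on cluster concentration, and make a silver-free batch before assigning the emission to Ag3, because gold-thiolate species can also luminesce under 355 nm excitation.

As written, the two estimates will disagree, with the gold-based value far higher, by roughly a hundredfold if recoveries are similar.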